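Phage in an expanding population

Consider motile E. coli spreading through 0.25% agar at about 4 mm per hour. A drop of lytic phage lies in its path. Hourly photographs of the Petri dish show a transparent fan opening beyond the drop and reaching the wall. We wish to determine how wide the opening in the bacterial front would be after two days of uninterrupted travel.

Such fans arise because infected swimmers carry phage outward before bursting. Killing also spares attractant, whose gradient gradually turns the neighboring fronts inward. They can reunite, leaving a slender infection that keeps pace with them.

Closure can take over a day and roughly 15 cm, so a standard dish cannot answer the question. Film a 24-cm plate under mineral oil for 48 hours, inoculating near one corner. Measure the opening in differences between successive frames, and require constant width and matching infection and front speeds. Any accompanying model needs multistage latency and separate nutrient and attractant fields.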